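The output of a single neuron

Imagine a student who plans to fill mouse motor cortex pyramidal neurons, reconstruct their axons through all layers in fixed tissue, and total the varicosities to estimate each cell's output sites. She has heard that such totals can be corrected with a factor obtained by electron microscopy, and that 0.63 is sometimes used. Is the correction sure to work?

A borrowed factor is not, because results vary among laboratories. The value 0.63 is a tentative synaptic fraction for certain corticocortical axons in layer 1. It discounts non-synaptic swellings but restores none of the synapses between them.

Measuring both errors on her own axons does give a usable estimate. In each layer, she should match segments to volume electron microscopy and find p, the fraction of varicosities with synapses, and s, the fraction of presynaptic sites counted. She should then multiply each layer's count by p/s and report the sum with its uncertainty.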